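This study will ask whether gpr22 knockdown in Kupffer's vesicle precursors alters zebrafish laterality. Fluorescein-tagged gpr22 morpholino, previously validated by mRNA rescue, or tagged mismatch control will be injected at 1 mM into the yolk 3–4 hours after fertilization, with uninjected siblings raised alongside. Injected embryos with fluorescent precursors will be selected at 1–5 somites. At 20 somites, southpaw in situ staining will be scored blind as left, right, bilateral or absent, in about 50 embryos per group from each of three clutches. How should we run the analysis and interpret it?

I'll first check whether delivery keeps up with development. The dorsal forerunner cells retain cytoplasmic bridges to the yolk until roughly four hours, after most other cells have lost theirs. Late injections may therefore load them poorly, but selecting embryos with fluorescence in the forming vesicle removes most failures. Assuming 1 nl, the dose is 1 pmol, or about 8 ng, giving roughly 5–10 µM across the yolk. That is a normal working range, and a stable morpholino should outlast the few precursor divisions before the vesicle functions at about 12–14 hours. Patchy loading would mainly weaken an effect.

Next I wonder about the readout's timing. Lateral plate southpaw appears at around 10–12 somites, so 20 somites leaves roughly four hours of margin. Staging by somite count should keep a modest delay from masquerading as absent expression.

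Much of the morpholino also stays in the yolk and its syncytial layer. The mismatch controls for general toxicity there, and the earlier rescue supports specificity. A false tissue assignment would require a separate laterality function for gpr22 in the yolk, which seems less likely than action in the ciliated vesicle. Yolk-only injections after the bridges close would formally exclude it.

I would tabulate all four patterns by clutch and make the primary comparison abnormal versus left-sided expression in knockdown versus mismatch embryos, using a clutch-stratified Cochran–Mantel–Haenszel test and reporting the effect with its confidence interval. Uninjected siblings show the baseline and any injection effect. About 150 embryos per group should readily detect a rise from 10% to 25–30%. A consistent excess would support a requirement for gpr22 in the vesicle lineage for normal laterality. Mixed right and bilateral patterns would fit disturbed symmetry breaking, while mainly bilateral expression would prompt a midline check. A null result would be less decisive because knockdown may be partial.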